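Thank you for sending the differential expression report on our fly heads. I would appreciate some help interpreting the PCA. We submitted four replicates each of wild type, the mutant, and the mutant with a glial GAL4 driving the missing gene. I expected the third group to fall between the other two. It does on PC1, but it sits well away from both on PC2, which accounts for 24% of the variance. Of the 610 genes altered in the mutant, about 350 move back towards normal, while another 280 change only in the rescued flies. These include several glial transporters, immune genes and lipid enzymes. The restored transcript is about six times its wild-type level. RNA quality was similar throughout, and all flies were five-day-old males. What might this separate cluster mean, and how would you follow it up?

The separate cluster most likely reflects a partial rescue plus side effects of the driver or of overexpression. PC1 appears to capture recovery, with about 57% of the altered genes moving back, while PC2 probably captures the 280 new changes.

Check where your driver is inserted, since only the third group carries it. The usual repo-GAL4 is a homozygous lethal insertion in repo, which controls glial differentiation. Even one copy can modify a mutant phenotype, so it might shift glial genes without any cDNA. GAL4 itself or the genetic background of the transgenic stocks could also contribute.

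These three groups cannot separate such effects from overexpression. Sixfold expression across whole heads could mean an even greater excess in glia, or expression in subtypes that normally lack the gene. Changes in transporters, immune genes and lipid enzymes would fit stressed glia from either cause. A rearing or collection difference is also worth checking, since heads contain fat body, whose immune and lipid genes respond to microbes, diet and time of day.

Start with the existing data. Check that the 280 genes dominate the PC2 loadings, and whether PC2 tracks collection date or library batch. Reduced expression of the driver's host gene would point to the insertion. Rescued genes overshooting wild-type levels would favour excess dose, whereas a signal dominated by antimicrobial peptides that varies between replicates would suggest microbial exposure.

The most useful experiment is qPCR on about ten genes, drawn from the rescued, unrecovered and rescue-only sets. Compare your three genotypes with driver-only and UAS-only flies in the mutant background, plus wild-type flies overexpressing the gene. The driver-only mutants matter most, as your baseline for rescue. Use four independent replicates, reared on the same food and frozen at the same time of day. Changes in either single-transgene control implicate that transgene or its background. Backcrossing helps with background but cannot repair a disrupted host gene, so confirm with an independent glial driver. Changes requiring both transgenes indicate overexpression, and a signature that disappears was probably environmental.

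If dose is responsible, use a weaker driver or rear all groups at 18 to 22°C, with a genomic construct as the fallback for native expression. Check that the mutant's phenotype is rescued too, against driver-only mutants.

The roughly 260 genes that did not recover may reflect a requirement outside glia, or a driver effect cancelling their rescue, but inspect their fold changes first, as some may simply have missed the significance cutoff.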